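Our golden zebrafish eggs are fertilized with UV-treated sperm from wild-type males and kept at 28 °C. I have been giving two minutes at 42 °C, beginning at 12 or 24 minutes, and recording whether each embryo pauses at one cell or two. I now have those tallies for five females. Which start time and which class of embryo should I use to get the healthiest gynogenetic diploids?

People usually pick the time with the most stalls, but neither their number nor their type predicts health. Tolerance follows the stage heated, peaking for about two minutes between pronuclear fusion and first prophase. That is near 18 minutes, and interpolating between your two times would never reveal it.

1. Find that gap in your own eggs. Fix unshocked samples at two-minute intervals from 10 to 30 minutes and stain for DNA, α-tubulin and γ-tubulin.
2. Divide several synchronized clutches among starts at 12, 14, 16, 18, 20, 22 and 24 minutes. Use mesh-bottomed tubes for sharp transfers.
3. At 35–45 and 50–60 minutes, select embryos one division behind controls. Keep both stall classes, discarding any with irregular cleavage or acellular patches.
4. Score shape at one day and swim bladders at days five to seven, both per selected embryo and per treated egg.
5. Check for 50 chromosomes and golden pigmentation, since dark pigment reveals a paternal contribution.

Use 18 minutes meanwhile. Its swim bladder advantage rests on modest evidence and may not mean more larvae per egg, which step 4 will tell you.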